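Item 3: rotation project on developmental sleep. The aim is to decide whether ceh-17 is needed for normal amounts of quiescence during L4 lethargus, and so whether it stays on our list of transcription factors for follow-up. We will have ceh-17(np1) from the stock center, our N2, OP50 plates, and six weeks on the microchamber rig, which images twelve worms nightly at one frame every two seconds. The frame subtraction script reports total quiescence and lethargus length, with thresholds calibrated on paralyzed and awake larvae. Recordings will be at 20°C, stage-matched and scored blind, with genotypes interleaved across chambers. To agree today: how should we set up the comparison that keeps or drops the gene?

The rig registers whether pixels change between frames two seconds apart. To turn that into a statement about ceh-17, unchanged pixels must mean a still worm, stillness must mean lethargus quiescence, and a difference between the strains must come from the gene. Calibration on paralyzed and awake larvae supports the first step. A sluggish mutant could blur the second, but the recordings will show its movement on either side of lethargus. Fixed temperature, stage matching, interleaving and blind scoring deal with the obvious environmental and observer effects.

Nothing yet supports the last step. The stock center strain and your N2 have been propagated separately, and whatever outcrossing the mutant received was not against your current stock. Laboratory N2 lines drift, mutagenized strains retain other variants, and quiescence is a quantitative behavior that either could shift. A direct comparison could therefore give a reproducible difference that has nothing to do with ceh-17, or conceal a modest real one. Recording more worms would only measure that strain difference more precisely.

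Crossing can remove much of this ambiguity within the rotation. At 20°C a generation takes three to four days, so two crosses to your N2, followed by selfing and genotyping, should fit into about three weeks, including raising males. Homozygous mutant and wild-type lines recovered from the same heterozygous mothers will share the remaining unlinked variants at random, and using several lines keeps any one assortment from deciding the result. Twelve nights of recording then give 144 worms before losses, or 72 per genotype.

Start the crosses now, and compare three np1 lines with three wild-type sibling lines, running six worms of each genotype nightly. Use total quiescence as the deciding measure, accounting for night and line. Keep ceh-17 if the difference follows the genotype across lines, recognizing that a tightly linked variant remains possible. Drop it if the siblings agree closely enough to exclude an effect you would want to pursue.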